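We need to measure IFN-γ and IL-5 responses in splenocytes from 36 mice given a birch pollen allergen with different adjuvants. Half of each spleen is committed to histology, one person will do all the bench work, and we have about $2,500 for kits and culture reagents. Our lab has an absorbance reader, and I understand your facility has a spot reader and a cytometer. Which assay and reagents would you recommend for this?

I'd restimulate the splenocytes and measure both cytokines by sandwich ELISA on your own reader. Supernatants freeze, so one person can stagger harvests and assay everything together.

Culture 500,000 cells per 200 µL of complete RPMI in triplicate with medium, low-endotoxin allergen (10 to 20 µg/mL) or ConA, and collect at 72 hours. Half a spleen is plenty. Endotoxin matters because it can induce misleading IFN-γ.

Uncoated mouse sets, such as BioLegend ELISA MAX or R&D DuoSet, should fit your budget at about five plates per cytokine. Check whether plates and buffers are included, and test dilutions on a few samples first.

Choose ELISPOT instead if you need responder frequencies or expect very weak responses, though it costs more. I'd skip cytometry, since intracellular IL-5 is hard to detect.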